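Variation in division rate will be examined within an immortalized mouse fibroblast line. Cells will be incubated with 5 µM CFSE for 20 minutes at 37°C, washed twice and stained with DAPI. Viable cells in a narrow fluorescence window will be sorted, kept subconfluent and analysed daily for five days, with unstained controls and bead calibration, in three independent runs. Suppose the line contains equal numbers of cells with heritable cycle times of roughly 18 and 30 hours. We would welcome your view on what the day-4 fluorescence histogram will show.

Over 96 hours, the fast cells will average about 5.3 divisions and the slow cells 3.2, diluting their CFSE roughly 40-fold and 9-fold. The same factors describe their expansion, so the starting 50:50 mixture becomes roughly 80:20.

CFSE itself modifies proteins and can slow growth, but 5 µM is an ordinary dose for fibroblasts. Detachment and sorting may add a lag, and DAPI could harm cells by binding DNA, although intact cells largely exclude it during a brief viability stain. Even a shared 12-hour delay would leave a 3.6-fold separation. Erasing it would take prolonged arrest or strong selective harm to the fast cells, and neither is likely.

Dye is also lost without division, especially on the first day, through efflux and protein turnover. This should dim both populations similarly, so it mainly affects absolute division counts. It would hide the difference if both approached autofluorescence, but this loading normally leaves five or six divisions detectable, and your unstained cells will show the margin.

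Finally, cell size and unequal partitioning broaden fibroblast peaks. Your narrow sort removes much of the initial spread, and what develops afterwards is more likely to blur neighbouring generations than to conceal a two-generation gap.

I expect two broad, partly overlapping populations on a log axis: a large dim peak with about 80% of the cells, mostly divided five or six times, and a smaller peak or pronounced shoulder with about 20%, divided three or four times. The slow population should be roughly four times brighter after background subtraction.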